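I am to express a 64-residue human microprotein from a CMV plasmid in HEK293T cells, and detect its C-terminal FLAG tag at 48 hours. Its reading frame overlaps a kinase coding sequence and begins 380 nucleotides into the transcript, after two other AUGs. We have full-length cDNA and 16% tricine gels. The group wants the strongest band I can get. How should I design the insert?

Wherever I put the forward primer, I am deciding how much of a signal's natural setting to throw away. A consensus motif makes the boundary look obvious, but recognition of a site can depend on sequence far outside it, and trimming away apparent obstacles may remove that help too.

My instinct is to keep just the ORF and its Kozak context, which disposes of both competing AUGs. It also disposes of nearly all 380 nucleotides that ribosomes normally cross on the way. Behind a short vector leader they could scan past my start. I would have plenty of mRNA and an empty lane, and would probably blame degradation.

Native upstream sequence can promote expression enough to outweigh the AUGs in it. Nobody knows how, and the evidence is a single gene in one cell line, so I should test it for mine. I can't take a shortcut through an extract, because the benefit seen with plasmids can shrink with transfected mRNA and reverse in cell-free translation.

I'll make three inserts with identical tags and 3′ ends: the ORF with its Kozak context, the ORF with all 380 upstream nucleotides, and that long version with both upstream AUGs mutated. The last is my best bet for yield. I'll transfect them side by side, measure protein and mRNA, and keep the best producer, provided that its band disappears when I mutate the microprotein's own start.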